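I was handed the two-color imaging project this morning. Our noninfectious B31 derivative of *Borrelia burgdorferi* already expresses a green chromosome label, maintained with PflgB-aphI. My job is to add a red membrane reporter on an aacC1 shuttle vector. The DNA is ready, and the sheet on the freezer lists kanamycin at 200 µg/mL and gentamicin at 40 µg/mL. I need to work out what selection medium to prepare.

I can't simply combine those doses. PflgB-aphI can push the gentamicin minimum inhibitory concentration (MIC) from roughly 20 to 80 µg/mL, so my green parent could grow at 40 without taking up anything. I need at least 80 µg/mL, with kanamycin staying at 200.

Before electroporating, I'll titrate this very parent beside unmarked cells and an aacC1 strain. Duplicate twofold steps from 10 to 640 µg/mL should cover it. Each well gets 100 µL of double-strength drug plus 100 µL of cells at 20,000 per mL. After at least four days at 34°C in 5% CO2, I'll search five dark-field views per well, then read the color several days later. The lowest dose that stays red with nothing swimming is my MIC.

If the parent's is 80, I'll take 160, provided the aacC1 strain tolerates much more. That margin hasn't been validated in real selections, so I'll keep equally dense no-DNA cells under selection until the end. I'll also confirm the red construct by PCR.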